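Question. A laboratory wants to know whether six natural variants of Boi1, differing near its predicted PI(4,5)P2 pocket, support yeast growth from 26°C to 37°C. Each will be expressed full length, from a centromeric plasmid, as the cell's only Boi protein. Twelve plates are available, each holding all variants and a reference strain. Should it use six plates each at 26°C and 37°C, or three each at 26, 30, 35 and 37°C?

Model answer. The first design buys precision at the boundaries by assuming that the interior lies between them. That assumption is unsafe whenever one input drives two opposing processes, because harm may outpace protection at one setting and be overtaken at the next.

Temperature is such an input here. It can weaken a variant protein, while also increasing the lipid available to bind it. Some changes near Boi1's pocket stop growth at 35°C and yet permit it at 37°C, with lipid compensation a possible cause. These natural variants may or may not do so, but if one does, six replicates would only lend confidence to the false claim that it works throughout.

The laboratory should take the second design, which retains replication and can expose a dip. It should verify each incubator, spot matched dilutions from three independent cultures, and compare them with the reference after two days. A variant that does worse at 35°C than at 37°C across the replicates should be accepted as temperature sensitive, and its growth reported at each temperature tested.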